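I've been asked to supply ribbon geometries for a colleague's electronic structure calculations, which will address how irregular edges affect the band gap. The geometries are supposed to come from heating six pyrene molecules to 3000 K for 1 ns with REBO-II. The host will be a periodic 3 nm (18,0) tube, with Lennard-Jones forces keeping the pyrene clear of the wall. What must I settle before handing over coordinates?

Runs like these give good ribbons only across a narrow range of C–H bond strength. At the normal strength, attached hydrogen leaves fusion incomplete. A little below the useful range, the carbon can bunch up or close into a cage. Either way, my colleague would be calculating the gap of something other than a ribbon.

So I'll edit just the attractive C–H exponent, taking it from 1.4344 to 1.54 Å⁻¹, which puts an isolated bond near 3.8 eV. Every hydrogen stays in the simulation.

I can't select structures on hexagons alone, since a cage would get through. I also need to fit a plane through the guest atoms and check that their average distance from it is small. Curling or clumping means retrying 0.01 lower, while leftover hydrogen-rich fragments mean retrying 0.01 higher.

My handover should explain that the potential was tuned to make ribbons, so these models don't tell us which edges real pyrene prefers. I'll start at 1.54 and pass along only flat, well-fused networks for relaxation and band gap calculations.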